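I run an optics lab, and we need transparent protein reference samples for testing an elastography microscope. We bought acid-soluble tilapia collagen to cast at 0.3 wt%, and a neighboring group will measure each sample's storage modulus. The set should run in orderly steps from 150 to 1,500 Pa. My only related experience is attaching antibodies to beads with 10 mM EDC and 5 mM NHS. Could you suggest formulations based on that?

Change the proportion first. Your bead recipe has an NHS:EDC ratio of 0.5, where gel stiffness steps unevenly, whereas 0.1 gives an orderly increase. You also need more EDC, as 10 mM then leaves an unstable film. Cast final EDC/NHS pairs of 22/2.2, 37/3.7, 53/5.3, 77/7.7 and 100/10 mM at equal salt, using chilled pH 3 collagen without neutralizing buffer so it stays clear. These should cover your interval, and higher doses merely level off. Label each reference with your neighbors' measurement, since the values can shift between collagen lots.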